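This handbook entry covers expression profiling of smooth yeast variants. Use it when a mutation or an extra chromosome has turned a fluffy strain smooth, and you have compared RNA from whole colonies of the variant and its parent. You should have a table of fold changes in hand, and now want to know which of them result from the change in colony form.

Each profile reflects both lost structure and the mutation responsible, and structure may contribute very little.

1. Profile cis3Δ alongside your strains, because it can remove structure while sparing FLO11.
2. Confirm smoothness and largely preserved FLO11 expression, because the evidence covers one background.
3. Estimate morphology effects from the quietest equally smooth mutant, because such effects should appear in every smooth strain.
4. Never assign overlap with flo11Δ alone to smoothness, because that deletion alters many genes, including FLO11's own regulators, and mimics variants that repress FLO11.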